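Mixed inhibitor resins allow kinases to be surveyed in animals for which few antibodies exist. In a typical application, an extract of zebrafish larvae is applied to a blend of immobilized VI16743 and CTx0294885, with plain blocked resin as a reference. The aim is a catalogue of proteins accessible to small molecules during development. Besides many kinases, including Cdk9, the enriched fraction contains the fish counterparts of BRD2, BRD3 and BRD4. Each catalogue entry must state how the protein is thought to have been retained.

Enter the three BET family proteins as putative direct binders, probably retained through their bromodomains, and state that indirect capture remains possible. Kinase inhibitors of quite different chemistry enrich this group, and both ligands in the blend are among them, CTx0294885 more weakly. An inhibitor can occupy an acetyl-lysine pocket without resembling the familiar mimics.

Copying the known BRD4-CDK9 interaction into the catalogue would understate the number of accessible proteins. A broad resin retains Cdk9 regardless of its partners. Moreover, that interaction depends on a C-terminal motif absent from BRD2 and BRD3, whereas the conserved bromodomains could account for the whole group.

The assignment rests on enrichment and on extrapolation across species, so check it in the larval extract. Preincubate portions with rising concentrations of a BET inhibitor, and other portions with MgATP or a selective CDK9 inhibitor. Verify that the latter treatment removes fish Cdk9. Direct binding is supported when the proteins survive that removal but are lost with the BET inhibitor. A protein whose recovery declines alongside Cdk9 is better catalogued as its partner.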